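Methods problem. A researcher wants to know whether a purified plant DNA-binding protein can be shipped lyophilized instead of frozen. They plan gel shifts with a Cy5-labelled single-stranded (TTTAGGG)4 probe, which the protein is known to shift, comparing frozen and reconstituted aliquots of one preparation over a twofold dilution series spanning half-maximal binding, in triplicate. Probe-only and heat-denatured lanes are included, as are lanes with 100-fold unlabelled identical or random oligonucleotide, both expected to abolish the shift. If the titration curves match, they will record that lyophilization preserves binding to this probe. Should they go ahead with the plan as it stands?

Begin with the claim to be recorded, which is that lyophilization preserves binding to one probe. The test is whether matching curves could arise even though the reconstituted protein had lost much of that ability.

The most conspicuous feature is that random oligonucleotide is expected to abolish the shift. In a study of sequence specificity, that would undermine the claim. Here it simply describes a protein that binds single-stranded DNA broadly enough for a hundredfold excess to compete, and no specificity is being asserted. Competition by unlabelled DNA also shows that the shift does not depend solely on Cy5, while the probe-only and heat-denatured lanes help exclude probe artefacts and sticking to unfolded material.

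Next, consider saturation. At a single high protein concentration, a sample that had lost most of its activity could still shift all the probe. The dilution series removes that possibility because it spans half-maximal binding. Losing half the active protein would displace the curve by a full dilution step, which triplicates should reveal. Since both aliquots come from one preparation, differences between batches cannot compensate for such a loss.

The probe itself deserves a look, because four TTTAGGG repeats can fold into a G-quadruplex, and folding depends on potassium and sodium. Freeze-drying retains those salts, however, so reconstitution to the original volume restores essentially the same ionic conditions. Both samples are then diluted into the same binding buffer with the same probe. Folding may influence the apparent affinity, but it should do so equally in both arms.

Last, aggregates formed on drying might trap DNA and imitate binding. They would tend to remain in the wells or smear, and are very unlikely to reproduce the normal shifted band across an entire titration.

The answer is yes, with good confidence. The researcher should proceed without additions, and matching curves will justify the stated conclusion that lyophilization preserves binding to this probe, within the resolution of the assay.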